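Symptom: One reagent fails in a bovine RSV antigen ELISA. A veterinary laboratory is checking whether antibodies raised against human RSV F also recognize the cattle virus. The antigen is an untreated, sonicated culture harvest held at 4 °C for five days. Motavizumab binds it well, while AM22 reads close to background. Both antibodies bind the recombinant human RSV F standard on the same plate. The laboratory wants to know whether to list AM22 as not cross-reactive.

Likely cause: The antigen may have lost its prefusion F, which AM22 requires and motavizumab does not. Leaving virus untreated does not stop this irreversible refolding. Human strain A2 can have little after sonication and almost none after three cold days. Those expectations may not transfer to bovine virus, so test fresh material before judging cross-reactivity.

Remedy: Sample new cultures at several times, starting around 60 hours. Scrape and clarify cold, omit sonication and measure immediately, with a capture antibody that blocks neither detector. For each detector, multiply the stabilized prefusion standard's concentration at a linear-range absorbance by the sample's dilution factor at that absorbance. Divide the AM22 value by the motavizumab value, and harvest when this ratio peaks. Binding that appears in fresh virus and fades with storage indicates conformational loss. If it never appears, test stabilized bovine prefusion F.

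Prevention: Use virus on harvest day, or fix it fresh for 12–24 hours at room temperature. Screen formaldehyde around 0.05%, with an untreated control, and select the middle of the range preserving both signals. Loss of both suggests overfixation.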